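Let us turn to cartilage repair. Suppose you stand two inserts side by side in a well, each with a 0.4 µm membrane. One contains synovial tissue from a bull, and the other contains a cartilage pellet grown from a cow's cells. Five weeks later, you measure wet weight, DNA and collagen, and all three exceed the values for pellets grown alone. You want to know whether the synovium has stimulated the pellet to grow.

Those measurements would also rise if synovial fibroblasts had moved in. Such cells can reach a neighboring insert in roughly three weeks and wrap its contents in matrix. The evidence is only qualitative, and laboratories disagree, so test your own cultures.

Here, the source is male. Photograph each pellet undisturbed, then probe sections for the Y chromosome, keeping the outer layer. Run bull tissue and unexposed pellets as controls. Count the affected wells and recalculate the effect without them. Until you have checked, you cannot credit that growth to the pellet.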